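What can you infer about a cell that doesn't glow?

Human neural progenitors grafted into mouse brain can shut down their fluorescent reporter as they become neurons. An experimenter who records only bright cells overlooks these neurons, and may underrate the graft's maturity. Antibodies against human proteins reveal that they belong to the graft.

In mouse hearts shortly after infarction, most fibroblasts containing the activation protein αSMA show no signal from its reporter, probably because fluorescence develops late. Sorting by colour puts them among the supposedly inactive cells and blurs the comparison.

Both errors treat "unmarked" as meaning "outside the population".

**Exercise**

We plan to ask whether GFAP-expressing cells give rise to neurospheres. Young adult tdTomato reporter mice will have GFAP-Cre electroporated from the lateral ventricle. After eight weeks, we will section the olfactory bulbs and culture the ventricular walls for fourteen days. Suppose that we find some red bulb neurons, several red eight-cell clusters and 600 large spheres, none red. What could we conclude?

**Solution**

Excluding a source because its label is absent assumes that the whole source was labelled. Otherwise, the work of its unmarked members gets credited to something else. The founders of these spheres are counterparts of the dark graft neurons and missorted fibroblasts, and we would wrongly place them outside the GFAP lineage. We can say only that electroporated cells found fewer than about 3/600, or 0.5%, of spheres, at 95% confidence and ignoring variation between mice.

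The gap here probably arises from delivery, so neither silencing nor lag need be involved. Adult ventricular electroporation marks mostly the ependymal layer and essentially misses sphere-forming cells. A few neurons and transient 5–10-cell clusters are just what the marked population produces.

To answer the original question, give tamoxifen to GFAP-CreERT2 reporter mice, beginning with about three and noting that deeper astrocytes also recombine. Score small clusters separately using a predetermined size cutoff, and passage the large red spheres to establish self-renewal.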